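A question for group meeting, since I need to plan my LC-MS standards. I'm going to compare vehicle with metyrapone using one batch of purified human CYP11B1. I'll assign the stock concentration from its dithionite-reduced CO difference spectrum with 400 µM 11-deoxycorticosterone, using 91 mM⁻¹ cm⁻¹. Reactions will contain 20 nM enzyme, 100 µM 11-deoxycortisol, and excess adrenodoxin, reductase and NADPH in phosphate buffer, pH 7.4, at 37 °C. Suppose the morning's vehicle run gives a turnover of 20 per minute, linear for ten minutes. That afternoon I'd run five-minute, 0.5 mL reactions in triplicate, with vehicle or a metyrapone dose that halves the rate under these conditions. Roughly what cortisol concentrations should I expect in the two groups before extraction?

The direct calculation is 20 nM enzyme times 20 per minute times five minutes, giving 2 µM cortisol with vehicle and half that with metyrapone. I want to see whether anything breaks that before choosing standards.

My first doubt is the enzyme concentration. The coefficient of 91 mM⁻¹ cm⁻¹ comes from liver microsomal P450 and presumes complete formation of the reduced CO complex. A purified mitochondrial P450 with abundant steroid present might not develop that signal fully, so the stock assignment could be off. But the morning's turnover is calculated from measured product using the same assignment on the same batch. Any error cancels when I multiply back, leaving an observed rate of 0.4 µM per minute. It would matter for reporting an absolute turnover, but not for predicting this afternoon's cortisol.

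Could deoxycorticosterone carry over and compete? The spectrum would normally use a separate aliquot, and any steroid in the stock itself would already have affected the morning's rate. The same goes for limitations in electron delivery by adrenodoxin.

What about curvature? Making 2 µM product consumes only 2% of the substrate, and five minutes lies within the demonstrated ten-minute linear period, so neither depletion nor product inhibition calls for a correction. Metyrapone's competition with substrate, or tight binding to the enzyme, would matter if I were borrowing an IC50 from another assay, but this dose halves the rate under these very conditions. The enzyme could lose activity by afternoon, though nothing suggests that a normally stored stock will.

The 0.5 mL volume sets only the amounts, 1 and 0.5 nmol per reaction. Using cortisol's molecular weight of about 362.5, I confidently expect about 2 µM (725 ng/mL) with vehicle and 1 µM (360 ng/mL) with metyrapone, before quenching or extraction. I'll plan standards spanning the equivalent of 0.1 to 5 µM in the reaction.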